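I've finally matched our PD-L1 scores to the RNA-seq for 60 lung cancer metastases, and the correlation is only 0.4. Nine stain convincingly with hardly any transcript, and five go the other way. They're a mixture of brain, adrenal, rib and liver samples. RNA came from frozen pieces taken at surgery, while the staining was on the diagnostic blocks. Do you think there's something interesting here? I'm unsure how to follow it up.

Possibly, but my bet is on sampling and processing. A correlation of 0.4 isn't startling when PD-L1 is patchy, the pieces differ, and you're comparing a tumour cell score with bulk RNA.

Start by plotting the data by site and marking the 14 discordant cases. Rib blocks were probably decalcified, and acid can reduce PD-L1 staining while the frozen piece escapes it. If your five RNA-high cases cluster there, check the processing records, stain any undecalcified blocks, and recalculate Spearman's correlation without the ribs. Otherwise, look for positive immune cells, which contribute transcript but don't count towards a tumour proportion score, or for fading in old cut sections.

For the nine with little transcript, check RNA quality and tumour content. High liver, brain or adrenal cortex transcripts would suggest the frozen piece was largely host tissue. Have a pathologist rescore them blind, watching for macrophages counted as tumour, and confirm that each pair came from the same lesion and date, without treatment in between. If any are ribs that spent a day or more in strong acid, confirm them on undecalcified tumour, since that treatment may also create false membrane staining, though this is uncertain for PD-L1.

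For cases still unexplained, run CD274 RNA in situ hybridisation and PD-L1 staining on adjacent undecalcified sections, with an RNA quality control probe and a few concordant cases. Macrodissection and qPCR is a cheaper alternative. If the same tumour cells have abundant protein and little transcript, you have something worth pursuing, and I'd look first at protein stabilisation, for example by CMTM6.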